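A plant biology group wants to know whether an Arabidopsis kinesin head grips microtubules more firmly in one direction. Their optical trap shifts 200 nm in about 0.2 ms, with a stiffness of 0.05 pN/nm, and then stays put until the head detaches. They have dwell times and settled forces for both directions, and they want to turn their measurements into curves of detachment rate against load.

The trap travels at 1 mm/s, giving a nominal loading rate of 50,000 pN/s before any dwell is timed. Taking inverse dwell times assumes that this leaves no mark on the bond. Yet sudden loading can produce asymmetry that slow loading does not. Support for this is limited to a dynein fragment, and no safe rate is known, so test the assumption with a slow ramp.

Let S(F) be the fraction of initially unloaded bonds that reach force F. At loading rate r(F), crossing an interval dF takes dF/r(F). The fraction breaking there is therefore p(F)dF = S(F)k(F)dF/r(F), where k is the detachment rate. Rearranging yields k(F) = r(F)p(F)/S(F).

The derivation dictates the experiment. Move the stage steadily each way under a fixed trap, at about 5–6 pN/s. Since S starts at zero force, drop attachments formed off center. Since compliance lowers r, measure it from the 200 ms before rupture.

Calculate k with bootstrap intervals for each direction. A bond without memory gives matching curves from ramps and shifts. A mismatch means the asymmetry must be reported as depending on protocol.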